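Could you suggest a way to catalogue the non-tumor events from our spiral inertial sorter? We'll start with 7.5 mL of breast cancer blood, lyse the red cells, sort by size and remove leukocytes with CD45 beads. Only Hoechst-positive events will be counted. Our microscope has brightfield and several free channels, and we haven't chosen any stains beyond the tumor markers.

Most people would worry about leftover mature red cells, but they have no nucleus and your Hoechst gate excludes them.

I'd think instead about what that gate admits, because nothing in your workflow tests for wholeness. Sizeable cell remnants can travel with cells, and without an outer membrane they elude both beads and identifying antibodies. Bare nuclei would do this while staining brightly with Hoechst, so an antibody-only catalogue would overstate your unknown cell types.

After similar enrichment they can form the largest background class, well above erythroblasts. Your lysis and size cutoff may change that, so measure their share.

Use fluorescent concanavalin A to label the nuclear envelope, alongside CD45/CD16, glycophorin A and CD41. Choose its threshold by comparing intact cells with deliberately isolated nuclei, and try staining before any fixation. Among tumor-marker-negative events, call those with lectin and no lineage stain bare nuclei. Brightfield should show no cytoplasm around them. Then check whether the four classes reach the 90% or more that they can cover elsewhere.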